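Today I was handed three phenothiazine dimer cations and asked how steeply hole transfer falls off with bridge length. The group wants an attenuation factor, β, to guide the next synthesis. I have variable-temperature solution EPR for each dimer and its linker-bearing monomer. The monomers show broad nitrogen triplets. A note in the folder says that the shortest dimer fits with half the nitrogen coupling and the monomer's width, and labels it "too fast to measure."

I will get β from the slope of ln k against distance, so any bias that varies between dimers goes straight into my answer.

That label is my first concern. Those broad triplets must hide proton couplings, and hopping narrows their contribution by up to √2. Truly fast exchange should therefore sharpen the lines. An unchanged width could mean that finite-rate broadening, roughly 1/T₂ = Δω²/(8k) for an angular frequency difference Δω between sites, is filling the gap. The shortest dimer may be measurable after all. Nitrogen-only simulations would miss the narrowing and could overestimate its rate.

I will first compare monomer and dimer near-infrared bands, since a coherently delocalized dimer would not belong in this analysis.

Then I will fit each monomer's nitrogen coupling and record frozen-solution ¹H ENDOR of each pair. If they match, I can reasonably transfer the couplings. DFT may put too much spin on the linkers, so I must simulate the ENDOR before trusting it. If it disagrees, I will fit the core spin fraction, retain the pattern within each fragment, recalculate tensors from distributed point dipoles, and add rescaled DFT contact terms.

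The largest isotropic proton couplings then join nitrogen in the exchange model, each active only while its site holds the hole. Crucially, I must refit every monomer's residual width at each temperature with this model at negligible exchange. Otherwise I count the protons twice.

With those widths fixed, I will fit only k, bracketing it by a 5% rise in root-mean-square deviation. A delocalized dimer of similar size will show which cold temperatures to discard for slow tumbling. At a common remaining temperature, β is minus my slope.

The cancellation and bias direction rest on theory and little experimental evidence, so I will calculate β with and without protons.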